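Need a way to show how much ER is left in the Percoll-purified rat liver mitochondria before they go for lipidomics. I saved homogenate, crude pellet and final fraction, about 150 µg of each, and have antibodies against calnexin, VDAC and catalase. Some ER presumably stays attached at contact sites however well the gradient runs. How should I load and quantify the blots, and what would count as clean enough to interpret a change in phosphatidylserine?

Run all three fractions on one blot and read calnexin in the final fraction against a homogenate dilution series. That gives you a number within the linear range, or an upper limit if no band appears.

- Load 1, 2.5, 5, 10 and 20 µg of homogenate, 2.5 and 10 µg of crude pellet, and 2.5, 10 and 20 µg of final fraction on a 10% or gradient gel. You have enough for three blots.
- Image a total protein stain, then probe calnexin (about 90 kDa), catalase (60 kDa) and VDAC (32 kDa), preferably by fluorescence. Use the light loads for VDAC, which saturates easily.
- Report each marker per microgram relative to homogenate, plus the calnexin/VDAC ratio at each step. VDAC should rise severalfold while calnexin falls. Catalase tracks peroxisomes.

There is no accepted cutoff, but I would aim for calnexin at or below about 10% of the homogenate level, and similar between groups. If ER makes up roughly a fifth of liver protein, that means about 2% ER protein in your fraction. Treat this as approximate, because calnexin is enriched at the contact sites that, as you say, survive the gradient.

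Whether that is clean enough depends on your effect size. ER has roughly two to three times more phospholipid per milligram of protein, and phosphatidylserine (PS) makes up about 3 to 4% of it, against 1% or less in mitochondria. So 2% ER could supply 10 to 20% of your measured PS. A twofold change with matched calnexin would be convincing, whereas a 20% change could be contamination.

Blot every preparation and plot PS against calnexin to see whether they track together. If you can, send microsomes for lipidomics too, so you can estimate their contribution directly. Check sphingomyelin and cholesterol as well, since your antibodies miss PS-rich plasma membrane. If calnexin is high or uneven, repeat the gradient with a lighter load and collect the lower band more narrowly.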